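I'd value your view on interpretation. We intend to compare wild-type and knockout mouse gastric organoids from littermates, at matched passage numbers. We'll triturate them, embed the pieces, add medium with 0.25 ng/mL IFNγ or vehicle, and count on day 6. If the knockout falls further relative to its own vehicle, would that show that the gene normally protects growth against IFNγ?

Both lines undergo a physical insult just before their tolerance is tested. Such handling can itself change survival, and dividing by a control removes the effect only if it is equal across treatments. Yeast workers face this with trehalose-deficient Candida, which die during saline dilution, probably from osmotic shock, confusing estimates of stress resistance.

Trituration is your equivalent of dilution. If the knockout merely recovers more slowly, it could lose more fragments to IFNγ, and you would infer a sensitivity that its intact organoids lack.

I can only suspect this for stomach. In mouse small-intestinal organoids, though, your dose lowers establishment when applied immediately and doesn't after a 90-minute rest. Test both genotypes with immediate dosing and after 90 minutes and 24 hours in cytokine-free medium, including vehicles throughout. A difference that persists after recovery, in area as well as number, would support your interpretation. End each exposure at about four days, as five can deplete intestinal stem cells.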